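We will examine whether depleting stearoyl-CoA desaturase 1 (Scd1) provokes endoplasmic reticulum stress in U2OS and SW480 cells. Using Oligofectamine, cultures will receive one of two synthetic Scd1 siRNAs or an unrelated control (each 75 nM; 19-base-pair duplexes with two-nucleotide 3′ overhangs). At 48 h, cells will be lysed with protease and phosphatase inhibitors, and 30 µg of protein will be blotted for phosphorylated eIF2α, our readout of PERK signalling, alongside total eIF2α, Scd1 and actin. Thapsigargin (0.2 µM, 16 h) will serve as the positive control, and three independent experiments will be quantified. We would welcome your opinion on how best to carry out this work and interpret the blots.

Because several kinases phosphorylate eIF2α, one concern is that the siRNA itself could activate PKR. However, efficient PKR activation requires roughly 30 base pairs or more, and these 19-base-pair synthetic duplexes are poor activators. The control also matches their structure, dose and delivery. To mislead, both Scd1 sequences would have to activate PKR much more than the control does, which is unlikely.

Nutrient depletion could also raise phosphorylation through GCN2, but similarly fed, subconfluent cultures should keep that background small and shared.

The experiment can proceed as planned. Keep the serum lot and concentration constant, since serum supplies oleate, lyse quickly on ice, block the phospho-blot with BSA, and quantify phosphorylated over total eIF2α within the linear range. Confirm Scd1 depletion against actin in each line. Thapsigargin should raise the ratio, although feedback dephosphorylation may blunt it by 16 hours. An increase with both siRNAs over the control is the likely outcome and would support Scd1 loss provoking ER stress signalling, with a PERK mobility shift or XBP1 splicing providing direct corroboration. An increase with only one, despite comparable knockdown, would suggest an off-target effect.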